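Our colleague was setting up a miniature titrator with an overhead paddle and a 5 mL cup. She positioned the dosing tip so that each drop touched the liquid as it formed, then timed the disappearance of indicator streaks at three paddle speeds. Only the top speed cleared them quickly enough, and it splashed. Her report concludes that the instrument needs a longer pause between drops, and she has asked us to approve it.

The conclusion is premature, because every run fed at the surface. At this scale, a drop falling about 3 cm can mix in a fifth to an eighth of the time. Doubling the stirring typically leaves a third to a fifth. A raised tip at a splash-free speed might therefore match her best result, although sluggish stirring can erase the gain.

She should repeat all three speeds with the tip clamped 0, 1.5 and 3 cm above the liquid. For each pairing, she should film at least four additions of equivalent base to acidified methyl red and thymol blue, backlit, at 240 frames per second. The standard deviation of normalised green intensity within a fixed region then supplies the endpoint, namely 95% of the way to its final level. Only differences that stand clear of the repeat scatter should count.

The quoted gains are not established for paddles, so these measurements must decide. Before adopting a setting, she should also titrate a standard to confirm that accuracy holds.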